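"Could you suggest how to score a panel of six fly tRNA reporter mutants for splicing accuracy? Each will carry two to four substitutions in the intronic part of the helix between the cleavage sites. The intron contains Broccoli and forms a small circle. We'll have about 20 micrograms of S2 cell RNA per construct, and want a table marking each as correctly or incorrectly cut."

"Your table asks where molecules were cut and joined, and the handiest readout, electrophoresis, tells you only how fast they move. Speed tracks length when everything has been opened into a similar coil. Closed molecules may resist that opening, and then their sequence can influence their speed.

"Each of your mutants makes a ring with a different sequence. Scoring by band height could put accurate splicers in the incorrect column, and counting bands could give them alternative sites that they never use.

"Small tRNA intron circles can run reproducibly slower on urea gels after just a few substitutions, with the junction exactly as before. A doublet can likewise yield only one junction. Conformation and modification are the leading explanations, although neither has been demonstrated, and it isn't known how common such shifts are.

"Fill in the table from sequence. Write out each circle as it would be with normal cuts. Reverse transcribe all six RNAs and wild type, amplify with divergent primers, and align the junction reads to each construct's own precursor. Read several clones apiece, because bulk reads can hide a minor product. Mark a mutant as incorrectly cut only if its circle gains exon bases or loses intron bases. Where the junction matches wild type, enter 'no change detected', wherever the band runs."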